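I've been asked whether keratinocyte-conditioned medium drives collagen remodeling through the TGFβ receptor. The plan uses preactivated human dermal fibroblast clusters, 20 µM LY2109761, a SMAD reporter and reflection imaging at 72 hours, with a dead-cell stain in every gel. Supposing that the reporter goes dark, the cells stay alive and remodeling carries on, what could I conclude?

Most people would ask whether the drug penetrates the gel, but a dark reporter would answer that.

What bothers me is inferring a contribution from one dose of one blocker. If a compound shuts one route to an outcome while opening another, I see only the balance. Lake ecologists meet this with BES, which inhibits methane-making microbes but can also boost methane production, possibly through photosynthetic bacteria. An unchanged rate can't clear the usual producers.

My equivalent of the extra methane would be remodeling caused by the drug, and I'd wrongly declare the receptor unnecessary. In these cells that is a known hazard. LY2109761 suppresses remodeling around 2 µM, whereas 20 µM induces it through MEK–ERK without any added TGFβ, probably off target, with SMAD off and viability intact.

So I couldn't conclude receptor independence. I'll run threefold dilutions from 20 down to 0.25 µM in conditioned medium, plain medium and plain medium with TGFβ, scoring remodeling throughout. Persistence will count only at a dose that blocks the TGFβ response and stimulates nothing alone.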